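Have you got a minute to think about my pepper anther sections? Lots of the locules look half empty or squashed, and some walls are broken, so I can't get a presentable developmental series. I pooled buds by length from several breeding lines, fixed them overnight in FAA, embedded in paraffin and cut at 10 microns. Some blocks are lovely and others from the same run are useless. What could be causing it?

My best bet is uneven fixation and wax infiltration, because closed pepper buds trap air. Remove the sepals and petals, vacuum infiltrate in fresh FAA until the buds sink, dehydrate gradually and use three or four wax changes over two days.

However, some breeding lines may be male sterile, with truly collapsed locules. Bud length can also represent different stages in different lines, and the oldest anthers split naturally at the stomium.

Look at the bad sections first. Holes in the wax and tears across several tissues suggest processing, while intact walls around abnormal tapetum or shrivelled microspores suggest sterility. Fresh acetocarmine squashes from each line will check both stage and pollen development.

Next time, keep lines separate and include a known fertile control. If that still tears with a fresh blade, switch to resin.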